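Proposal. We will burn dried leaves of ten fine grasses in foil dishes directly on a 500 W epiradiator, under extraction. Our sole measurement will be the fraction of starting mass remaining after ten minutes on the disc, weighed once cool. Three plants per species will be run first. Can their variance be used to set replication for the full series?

Review. Such strong heating of thin material invites a question, because responses that finish during handling cannot be told apart by timing them. Grass can light instantly on this disc, and comparing its ignition delays calls for mesh 1 cm above, at 370–400 °C. A pilot full of near-zero delays would give a meaningless variance.

That failure needs the outcome to be a time, however, and you are timing nothing but a fixed exposure. Your residue is there to be weighed however promptly the flame appears. Keep the dishes on the disc, estimate the between-plant variance from the pilot, and choose replication for the smallest residue difference that matters to you.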